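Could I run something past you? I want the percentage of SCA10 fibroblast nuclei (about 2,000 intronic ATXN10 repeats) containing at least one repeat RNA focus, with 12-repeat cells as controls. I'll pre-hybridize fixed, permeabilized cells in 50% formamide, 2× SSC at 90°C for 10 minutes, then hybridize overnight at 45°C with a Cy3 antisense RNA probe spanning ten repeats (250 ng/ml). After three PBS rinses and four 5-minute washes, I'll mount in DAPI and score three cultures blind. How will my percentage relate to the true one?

The step I'd look at hardest is the 90°C pre-hybridization. In 50% formamide and 2× SSC, that is enough to denature chromosomal DNA, particularly an AT-rich repeat. Your antisense probe is complementary to the ATTCT strand of the gene as well as to the AUUCU transcript, so you have effectively prepared the cells for DNA FISH too.

Would that signal be large enough to count? Two thousand repeats make a 10 kb target with room for up to about 200 probes, and even partial occupancy could give a visible spot. Hybridization at 45°C may be fairly stringent for this short, AU-rich probe if you keep the formamide, but purine-rich RNA forms relatively stable hybrids with DNA, so I wouldn't rely on it to discriminate. PBS washes add little stringency. The 12-repeat allele holds only about one probe, so your controls would look clean whether the patient signal came from RNA or DNA. Since a single spot makes a nucleus positive, this could convert many true negatives.

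General sticking to proteins or nucleoli worries me less. It should appear similarly in both lines, so your controls would reveal it.

I expect your percentage to overestimate the true one, possibly substantially, because the expanded locus can give one spot, or a doublet after replication, in nuclei with no RNA focus. The size of the excess needs a test. Drop the 90°C step and pre-hybridize at 37 to 45°C, heating only the probe if necessary. Then compare untreated patient cells with cells given RNase or RNase-free DNase before hybridization, washing the RNase out thoroughly because your probe is RNA. Real foci should disappear with RNase and survive DNase. A sense probe under your original conditions would also help reveal accessible DNA. Report the percentage from the non-denaturing protocol once those controls show that the foci are RNA.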